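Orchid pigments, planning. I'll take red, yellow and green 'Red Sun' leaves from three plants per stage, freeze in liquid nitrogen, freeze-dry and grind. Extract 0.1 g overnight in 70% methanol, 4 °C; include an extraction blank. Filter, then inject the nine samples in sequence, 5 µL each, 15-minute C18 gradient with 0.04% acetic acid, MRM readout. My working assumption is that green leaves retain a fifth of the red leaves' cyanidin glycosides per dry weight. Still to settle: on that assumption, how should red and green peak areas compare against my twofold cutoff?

The 0.04% acetic acid is mild for anthocyanins, and the extraction solvent has no added acid at all. Cyanidin glycosides are most stable and give their sharpest peaks as flavylium cations, below about pH 2. My mobile phase will be roughly pH 3.5, where a good share is in the colourless hydrated form, so I may get broader peaks and less signal than with a stronger formic acid method.

Could that distort red against green? Only if it cost one colour a much larger fraction of its signal than the other. At these concentrations, the balance between forms on the column is set by the mobile phase, which is the same for every injection. Any breakdown during extraction should be modest and roughly proportional, since the tissue is freeze-dried and then held cold in 70% methanol, which suppresses enzyme activity. To pull a fivefold difference down to twofold, red would have to give only 40% as much signal per unit of pigment as green. Nothing about extracting the same kind of leaf in the same way suggests a bias that large. A fifth of the pigment in a visibly red leaf should also be easy to detect by MRM, even with somewhat broad peaks. The method can stay as it is.

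With equal dry masses, extraction volumes and injections, the area for each glycoside should follow its content. I'll compare the same transition across colours, using the mean of the three plants at each stage.

Expected result on my assumption: red peak areas about five times green, or green at about 20% of red. That is a log2 fold change of about 2.3 against a cutoff of 1. Individual glycosides may fall somewhat either side of that figure, but the overall difference should clear the twofold cutoff comfortably.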